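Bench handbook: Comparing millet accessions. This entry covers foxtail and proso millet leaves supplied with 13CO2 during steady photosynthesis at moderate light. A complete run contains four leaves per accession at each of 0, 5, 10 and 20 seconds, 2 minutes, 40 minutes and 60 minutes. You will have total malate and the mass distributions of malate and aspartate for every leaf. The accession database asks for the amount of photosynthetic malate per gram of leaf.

1. Analyse each accession and condition separately, because active fractions can differ severalfold among grasses.
2. Inspect aspartate's unlabelled percentage, m0. A single decline to under 10–20% by two minutes supports using it to time photosynthetic labelling.
3. Regress malate m0 (%) on aspartate m0 (%) for individual leaves from **0–20 s only**. Both derive from oxaloacetate, but later samples probably also contain labelled malate unrelated to photosynthesis.
4. Subtract the intercept from 100 to obtain the active percentage, because active malate should be fully labelled where aspartate m0 reaches zero.
5. Multiply total malate by that percentage divided by 100. Enter the confidence interval too, since this is an extrapolation.
6. Record 100 minus late malate m0 only as a ceiling, because even a reproducible plateau counts fast and slow pools together.
7. Compare the two percentages. Findings vary among laboratories, and your gap could be slight or more than twofold.
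8. Mark the entry as an estimate, since sluggish active malate biases it downwards and inactive aspartate biases it upwards.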